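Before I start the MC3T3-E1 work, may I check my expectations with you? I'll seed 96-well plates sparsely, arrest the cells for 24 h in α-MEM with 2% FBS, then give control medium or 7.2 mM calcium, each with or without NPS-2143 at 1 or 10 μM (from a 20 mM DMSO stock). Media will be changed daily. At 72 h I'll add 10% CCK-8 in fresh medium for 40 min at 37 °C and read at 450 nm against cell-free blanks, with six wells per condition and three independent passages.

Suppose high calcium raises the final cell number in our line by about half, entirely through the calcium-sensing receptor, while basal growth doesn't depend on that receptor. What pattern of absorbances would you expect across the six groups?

A convincing but false result could arise if something accompanying the blocker suppressed growth, and no listed group isolates DMSO. However, a 20 mM stock gives only 0.005% DMSO at 1 μM and 0.05% at 10 μM. Erasing the calcium response would require a one-third fall in cell number, far beyond what those concentrations plausibly cause. Matching all wells at 0.05% is easy, but solvent should not change the pattern.

Another error invisible to the blanks would be a change in signal per cell, through altered metabolism or calcium phosphate deposits on the monolayer. Daily changes and fresh assay medium limit carryover, and the artifact would have to be large to rival a real 50% increase in cells. Sparse seeding, low serum and a 40-minute incubation also favor a roughly proportional readout.

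NPS-2143 itself can have off-target effects at 10 μM, especially over three days in low serum. This is more plausible than a solvent effect, but the design would reveal it. Because basal growth is receptor-independent, any fall with blocker in control medium would identify that dose as unsuitable for attributing the effect to the receptor.

With the blank-subtracted control set to 1.0, the expected readings are therefore about 1.0 for control medium with either blocker dose and about 1.5 for high calcium alone. High calcium with 1 μM should fall toward baseline, probably incompletely, because 7.2 mM calcium can partly overcome an allosteric inhibitor. High calcium with 10 μM should be near 1.0. Each high-calcium group should be compared with control medium at the same blocker dose, and the calcium advantage should shrink as the dose rises.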